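Can a positive control work and still mislead? Mice vaccinated with a virus carrying a tumour self-antigen respond to the virus within about ten days. Their response to the antigen may take a month to show, possibly because few cells initially recognise it. A fast control proves that the dose went in, but cannot prove that you waited long enough.

**Exercise.**

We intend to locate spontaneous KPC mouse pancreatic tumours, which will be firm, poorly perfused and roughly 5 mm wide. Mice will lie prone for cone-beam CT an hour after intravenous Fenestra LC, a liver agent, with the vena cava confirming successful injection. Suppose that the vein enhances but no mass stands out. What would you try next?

**Solution.** Again the control is quicker than the subject, so an unfinished response can masquerade as a true negative. The vein is the antiviral response and the tumour is the overlooked antigen. Switching agents now would discard one that works.

Try waiting. Fenestra LC reaches these tumours gradually and is retained, by an unknown process. Without reinjecting, repeat the scan at about 24 hours and look for a mottled mass whose brightest parts resemble liver. Since the evidence is slight, confirm its position with ultrasound. Contrast can persist for six days or more, so check what remains before dosing for another session.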